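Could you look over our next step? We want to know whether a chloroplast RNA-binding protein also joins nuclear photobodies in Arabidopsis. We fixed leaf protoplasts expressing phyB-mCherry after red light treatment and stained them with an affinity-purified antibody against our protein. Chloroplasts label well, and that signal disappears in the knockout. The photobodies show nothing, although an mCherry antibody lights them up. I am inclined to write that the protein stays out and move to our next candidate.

Hold that sentence until your antibody has detected its target inside a photobody. The knockout establishes specificity, and the mCherry stain shows that an antibody can get in. Both can succeed while your protein's epitopes are hidden within the body.

Build a GFP fusion that lacks the chloroplast transit peptide, so it can reach the nucleus, but retains the region your antibody binds. Express it with and without phyB-mCherry. Process these protoplasts beside your experimental ones, using the same primary and a far-red secondary, with detection set to exclude chlorophyll.

Find the photobodies containing GFP, including those in dim cells. For GFP and antibody separately, subtract background and divide body intensity by neighbouring nucleoplasmic intensity. Confirm that diffuse fusion stains too.

If both ratios rise together, your original result supports "no detectable enrichment". If only GFP rises, or the fusion never enters photobodies, the question stays open. Entry of an overexpressed fusion doesn't establish native recruitment. Evidence for this failure is slim and comes from animal cells, so let these protoplasts tell you whether it applies.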